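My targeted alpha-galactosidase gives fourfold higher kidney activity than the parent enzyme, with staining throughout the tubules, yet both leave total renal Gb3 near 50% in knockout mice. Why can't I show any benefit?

My best bet is that total Gb3 has hit a floor. Mouse kidney contains Gb3 with one or two extra ceramide hydroxyls, which responds little to infused enzyme. If half the Gb3 is resistant and your enzymes leave 10% and 20% of the rest, the totals read 55% and 60%, hiding a twofold difference.

Reanalyze or rerun your extracts by mass spectrometry, summing species with zero, one and two extra hydroxyls (15.995 Da each) separately. Compare the enzymes on the non-hydroxylated sum, and report the others too, since they are still stored substrate. Check that they stay near vehicle levels, as this may not hold for females, longer treatment or your targeted enzyme.

If the enzymes still tie, I'd consider these:

1. Both doses are on the plateau. If the parent already clears the responsive pool, fourfold more adds nothing. Compare them at roughly 0.03, 0.1, 0.3 and 1 mg/kg, since your benefit may be equal clearance at a lower dose.

2. The residual Gb3 is in a pool neither enzyme reaches. Proximal tubules take up enzyme well, but broad staining can hide missed distal tubules and collecting ducts. Male mouse kidney also has substantial androgen-driven Gb3, some of it outside lysosomes. Use sex-matched wild types to define the baseline.

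3. The extra enzyme isn't working in lysosomes. Enzyme held in endosomes or at the brush border still scores in an acidic 4-MU assay. Check LAMP1 colocalization, and consider weaker receptor binding or a cleavable linker if it is poor. Also confirm that the modified enzyme clears natural Gb3 in Fabry cells.

4. The timing hides the difference. One early harvest can miss slower clearance or longer protection, so compare one and four weeks after the last dose.

To score clearance by cell type, stain frozen sections from both treatments and vehicle for Gb3 and enzyme, with LTL for proximal tubules, uromodulin for thick ascending limbs and aquaporin-2 for collecting ducts. Avoid paraffin processing, which extracts Gb3. Storage in enzyme-negative cells points to distribution, while storage in enzyme-positive cells points to trafficking, catalysis or time.

I'd run the dose titration next. If the curves overlap for each Gb3 class and no cell type clears better, the targeting has increased uptake without improving efficacy, and I'd redirect it toward the cells that retain Gb3.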